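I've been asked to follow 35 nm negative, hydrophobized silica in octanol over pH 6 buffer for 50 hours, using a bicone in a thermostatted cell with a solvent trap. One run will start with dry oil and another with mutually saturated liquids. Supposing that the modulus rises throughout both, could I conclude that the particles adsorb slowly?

Evaporation is the obvious suspect in a long run, but the solvent trap covers that.

What bothers me is inferring entry from a total. Anything lying just outside a compartment inflates its apparent contents if the method can't tell them apart. Extracts of algae overstate internal selenite because they include what clung to the cells.

My outside material would be silica resting on an interface that repels it. Water in octanol seems to promote aggregation and sinking, so both runs could rise without adsorption. The saturated run removes water transfer but exposes the particles to water sooner, and may be worse.

So I couldn't conclude that. I'll measure haze and supernatant loss across dry, partly wet and saturated oil for 50 hours, in vessels matching the cell. I'll also compare pendant drop tension with a blank. Haze, unchanged tension and no plateau would mean probable sedimentation with no evidence of spontaneous adsorption, although sparse adsorption would remain possible.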